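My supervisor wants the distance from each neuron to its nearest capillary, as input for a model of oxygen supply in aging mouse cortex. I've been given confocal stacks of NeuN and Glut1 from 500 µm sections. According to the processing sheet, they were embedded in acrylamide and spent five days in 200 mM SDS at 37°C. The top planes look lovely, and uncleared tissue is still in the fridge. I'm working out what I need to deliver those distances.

These images form as antibody diffuses inward and binds whatever epitopes survived clearing. An unlabeled capillary is invisible to my code, so it inflates distances and makes the model predict oxygen shortage. Five days worries me. With this preparation, labeling is at its best after a day or two and loses depth by the third, probably through epitope damage.

First I'll segment every plane in each channel, take the mean inside the mask minus the mean outside, and locate where that falls to half its peak. If the centers fade, I can't trust distances there.

Then I'll clear spare sections from three mice for one, two and three days, stain for 18–24 hours and collect the same profiles at matched settings. I want the duration that carries both markers deepest while keeping them bright, since epitope loss can also flatten a profile. How transparent the tissue looks won't enter into it.

Not every lab sees the same pattern, so I'll confirm that a three-day stain labels the middle of our sections. Only stacks that pass will go into the model.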